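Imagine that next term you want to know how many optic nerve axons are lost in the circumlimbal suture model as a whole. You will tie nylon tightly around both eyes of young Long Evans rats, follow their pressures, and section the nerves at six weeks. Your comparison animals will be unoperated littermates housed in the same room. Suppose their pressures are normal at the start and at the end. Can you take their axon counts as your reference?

Ordinarily we check that the controls have normal pressure and then trust them, and that habit lets us down when the controls wear a suture. In these rats, a snug loop that looks harmless at surgery drives pressure up in around half of eyes within three to five weeks. The controls then lose ganglion cells too, and the difference between groups shrinks.

Now look at who your controls are. They are unoperated littermates. Nothing encircles their eyes that could tighten, and there are no buried passes around which a scar could form. Whatever drives that delayed rise, it needs a suture, and these animals never receive one. They also suit your question, which concerns the total loss caused by the model.

So you do the ordinary thing. Fix and section all the nerves alike, count axons with the slides coded, and average the two nerves from each rat. Take the littermates' mean as your reference, and report how far the sutured group falls below it, with a confidence interval.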